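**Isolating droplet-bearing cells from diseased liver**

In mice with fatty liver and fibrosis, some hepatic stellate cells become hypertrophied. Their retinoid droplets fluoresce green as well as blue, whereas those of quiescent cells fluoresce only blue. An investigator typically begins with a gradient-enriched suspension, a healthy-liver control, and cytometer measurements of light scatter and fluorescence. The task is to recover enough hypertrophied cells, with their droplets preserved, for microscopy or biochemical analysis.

The decisive choice is an upper limit on side scatter. Since droplets scatter light, the most granular fluorescent events look like the best candidates. After sorting, however, most are opaque under phase contrast and fluoresce throughout the cytoplasm. A fluorescence purity check accepts them. The medium-scatter band is the better source, although only about half of its cells are intact.

Begin with a 100 µm nozzle at about 25 psi. Gate out debris on logarithmic forward and side scatter, followed by doublets. An indistinct cell cloud can be located by staining an aliquot with SYTO16.

Next, display linear side scatter against logarithmic green fluorescence (488 nm excitation, about 513/26 emission). The linear scale is important because a logarithmic one squeezes the bands together. Where available, use scatter from the 561 nm laser to avoid any contribution from fluorescence excited at 488 nm, although the size of this benefit is unmeasured. Set the green threshold above the healthy control and the dim population.

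Split the bright cloud into medium and high scatter bands and sort a sample of each. Examine 100–200 cells per band by phase contrast and fluorescence, recording each as intact, opaque or non-fluorescent. Only cells whose fluorescence is confined to distinct droplets count as intact. Place the ceiling where opaque cells start to predominate and collect the medium band, trying a lower ceiling if too many persist.

To obtain N intact cells, sort at least N/(f × r) events, where f is the intact share of all cells scored and r is measured recovery. Plan on two to three times N before handling losses.

Inspect the product and use it the same day, as the opaque fraction grows in culture. Choose visibly intact cells for individual measurements, and remember that bulk samples will include opaque ones.

The supporting evidence covers one diet model and one instrument, and preparations vary widely. Establish the boundary on your own material, since channel values do not transfer. The ceiling is untested for other lipid-rich cells.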